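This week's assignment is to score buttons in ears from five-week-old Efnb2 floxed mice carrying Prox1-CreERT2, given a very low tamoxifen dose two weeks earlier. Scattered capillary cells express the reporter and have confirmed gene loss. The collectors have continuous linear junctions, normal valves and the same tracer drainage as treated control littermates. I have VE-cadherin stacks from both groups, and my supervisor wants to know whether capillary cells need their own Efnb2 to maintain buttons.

Could anything downstream be changing these buttons? That becomes a concern when collectors are severely disrupted, because the capillaries feeding them can develop disordered junctions without losing the gene. Here the collectors are structurally normal and drain properly. That cause is absent, and I can use the ordinary mosaic comparison.

I will find capillaries by their blind ends and measure button length, spacing and orientation with the reporter channel hidden. Then I will sort the cells into deleted and undeleted groups, keeping borders shared between the two separate. I will average each measure within each mouse and make a paired comparison between deleted cells and nearby undeleted cells. The littermate capillaries will provide the usual normal ranges.

If the abnormalities track with gene loss while nearby cells remain normal, I will report a cell-autonomous requirement. If the groups look the same, I will report no detectable requirement at this age and interval. I see no reason to breed an additional collector driver, so I can start scoring today.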